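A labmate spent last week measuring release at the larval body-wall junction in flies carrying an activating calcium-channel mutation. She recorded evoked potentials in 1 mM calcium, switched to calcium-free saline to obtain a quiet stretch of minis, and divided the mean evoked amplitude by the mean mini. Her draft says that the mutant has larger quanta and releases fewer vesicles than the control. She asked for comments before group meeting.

Collecting minis without calcium is the precaution most of us would take, but it does not guarantee single vesicles. The giant events vanish while the rest can stay well above control size. Tetrodotoxin, BAPTA-AM and taking the median do not reliably help either. An inflated divisor could explain both of her conclusions, with release underestimated by around 40%.

She should measure the unit from evoked responses instead. Using strong stimuli and no tetrodotoxin, she should adjust calcium downward for mutant and control independently until roughly 80% of trials fail. One shared concentration may leave the mutant releasing several vesicles at once. After gathering about 100 correctly timed responses, she can read q from the first amplitude peak beyond the failures.

Quantal content at 1 mM is then V/[q(1 − V/D)], where V is the mean evoked potential and D is reversal minus resting potential, assuming comparable resting potential and input resistance.

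Multivesicular minis are an inference, so her own histogram should decide. A normal first peak alongside big minis favors that explanation, while a shift that persists at lower calcium supports larger quanta.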